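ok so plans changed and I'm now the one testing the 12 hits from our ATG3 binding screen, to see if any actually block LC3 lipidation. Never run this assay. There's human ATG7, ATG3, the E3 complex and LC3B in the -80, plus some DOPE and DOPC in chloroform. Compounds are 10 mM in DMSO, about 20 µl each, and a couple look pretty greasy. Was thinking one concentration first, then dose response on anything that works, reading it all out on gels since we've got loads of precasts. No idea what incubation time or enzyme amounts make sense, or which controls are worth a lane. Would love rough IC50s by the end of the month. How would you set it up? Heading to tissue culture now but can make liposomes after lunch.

Your plan works, but run a time course first. Check that your LC3B ends at Gly120, since full-length protein needs ATG4 cleavage.

After lunch, dry equimolar DOPE and DOPC, desiccate for an hour, hydrate to 4 mM in 25 mM HEPES pH 7.5 with 150 mM NaCl, and extrude 21 times through 100 nm.

Start with 15 µl reactions in that buffer containing 0.5 µM each ATG7 and ATG3, 0.1 µM E3, 5 µM LC3B, 1 mM lipid, 1 mM MgCl2, 0.5 mM TCEP and 0.5 mM ATP. Sample at 0, 5, 15, 30 and 60 minutes at 37 °C, using 15% or 16% gels and Coomassie. Choose a time giving about 30% conversion, because plateaus hide inhibition. Lower ATG3 if it's too fast, or sonicate the liposomes if it's slow.

Include a no-ATG3 reaction, since ATG7 makes soluble AMPylated LC3B that can run with LC3B-II and mask inhibition. If it gives an appreciable fast band, pellet your reactions (180,000 × g, 30 minutes) before adding sample buffer. Run equal proportions of pellet and supernatant, and score the fast pellet band over total LC3B.

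Screen in duplicate at 100 µM and 1% DMSO, preincubating for 15 minutes before adding ATP. Include DMSO-only, no-ATG3, no-ATP and no-liposome lanes. Follow hits with eight threefold dilutions made in DMSO, run on three days. About 10 µl of stock should cover everything.

Greasy compounds can precipitate or disturb membranes, so check for cloudiness and retest with triple the lipid. A big potency loss suggests membrane partitioning. Skip detergent, which disrupts liposomes, and check ATG7 thioester formation on a non-reducing gel before attributing inhibition to ATG3.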